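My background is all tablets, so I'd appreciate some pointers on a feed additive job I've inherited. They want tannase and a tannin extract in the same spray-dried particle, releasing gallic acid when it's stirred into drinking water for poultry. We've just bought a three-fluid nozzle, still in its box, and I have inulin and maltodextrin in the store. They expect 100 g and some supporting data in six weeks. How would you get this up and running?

I'd use the three-fluid nozzle with maltodextrin as the carrier. It keeps the two liquids apart until atomisation, leaving tannin little time to hydrolyse or precipitate the enzyme. Inulin tends to be stickier.

First check that the extract is a gallotannin, such as tara or gallnut, because condensed tannins like quebracho give little or no gallic acid.

- In week one, agree the gallic acid dose and release time, then find the enzyme level in solution. Try 10, 50 and 250 U per gram of tannin at pH 5 to 5.5 and farm water temperature. Double the lowest successful level to cover drying losses.
- In week two, commission the nozzle with water, then maltodextrin. You need two pumps, each calibrated by weight.
- In week three, make 10 to 20 g trials. Put tannase in 10% maltodextrin at pH 5.5 through the outer channel, and filtered 10% extract plus 10% maltodextrin through the inner. On a bench dryer, start at 1 and 4 mL/min respectively, with the inlet near 130 °C. Adjust for an outlet of 65 to 70 °C, which matters more for enzyme survival. Aim for under 5% moisture, slowing both feeds if powder sticks.
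- In week four, spray 250 g of solids to allow for 50 to 60% recovery. Pack promptly in foil with desiccant, as you would an effervescent.
- In weeks five and six, collect yield, moisture, dissolution time, release curves and two-week stability at 25 and 40 °C.

Feeding tannase outside should limit reaction during drying, as the large enzyme tends to stay at the fast-drying surface while smaller molecules diffuse into the wet core. The benefit may be small if hydrolysis is slow, so swap channels for one week-three trial and compare gallic acid at time zero and after release.

Measure gallic acid by HPLC near 270 nm over two hours, against a fresh mix and an enzyme-free powder. For a true time zero, extract powder directly into acidified aqueous methanol. If release is slow and fresh tannase restores it, lower the outlet temperature or add more enzyme.

Test real farm water early, since chlorine, alkalinity and iron can all interfere. Letting a lukewarm, citrate-buffered concentrate stand for 30 minutes before dilution should help.

If the nozzle proves troublesome, dry the feeds separately and blend them, provided the client will accept two kinds of particle.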